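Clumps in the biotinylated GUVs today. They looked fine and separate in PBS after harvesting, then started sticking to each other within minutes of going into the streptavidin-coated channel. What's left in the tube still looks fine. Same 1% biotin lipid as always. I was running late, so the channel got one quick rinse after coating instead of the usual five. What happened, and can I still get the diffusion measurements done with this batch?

Leftover free streptavidin has almost certainly bridged the biotins on neighbouring vesicles. The stock in the tube should be fine for today, but the clumps won't come apart, even with added biotin.

1. Coat a fresh channel and give it the full five rinses, exchanging several channel volumes each time without letting air through.
2. Load the vesicles two to three times more dilute, using a clean tip.
3. Allow 10 to 15 minutes for attachment, then rinse gently with osmotically matched PBS.

If they still clump, use a BSA-blocked well and let them settle untethered. Measure only isolated vesicles, at the top pole, because contact zones slow diffusion. Skip even the singles in the first channel, since bound streptavidin could bias the result.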